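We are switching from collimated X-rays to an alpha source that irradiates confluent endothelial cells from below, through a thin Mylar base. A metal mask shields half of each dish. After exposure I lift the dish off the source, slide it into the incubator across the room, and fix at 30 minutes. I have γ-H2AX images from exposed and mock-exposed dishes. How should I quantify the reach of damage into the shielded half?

Lifting the dish stirs the medium just as signalling begins. Cells appear to regenerate the bystander signal using locally accumulated messengers, so mixing probably weakens the relay and lowers damage millimetres away. Mock exposures have no signal to lose and cannot correct that.

Shutter the source and leave dishes warm and still until fixation. Compare them with lifted dishes at 30 minutes, subtracting each group's own shams. Stationary minus lifted excess, over a preset distance band, estimates your loss. Evidence is limited, so measure this, and meanwhile treat your profiles as probable underestimates.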